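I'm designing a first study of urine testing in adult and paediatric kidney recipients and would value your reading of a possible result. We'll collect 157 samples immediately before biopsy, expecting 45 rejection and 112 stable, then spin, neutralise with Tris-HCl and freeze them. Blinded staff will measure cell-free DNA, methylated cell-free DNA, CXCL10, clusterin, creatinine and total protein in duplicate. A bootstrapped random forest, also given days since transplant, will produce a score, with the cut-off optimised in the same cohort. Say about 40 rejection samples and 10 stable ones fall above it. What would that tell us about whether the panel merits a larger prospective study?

Let's follow the signal from the graft. Injured and inflamed tissue releases DNA, CXCL10 and clusterin into urine, and we collect before the needle can add any damage. Water intake dilutes them, which creatinine helps us account for. The spin leaves cells behind, nucleases remove some DNA, and neutralising and freezing limit further change. With the same handling for both groups, those losses should mostly blur a difference rather than create one.

The markers could also come from elsewhere, since infection, BK virus and tubular injury can raise them. Comparing rejection with stable grafts leaves those mimics largely untested. That limits our claim about specificity, but it is a reasonable job for the next study.

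Next, the concentrations enter the forest alongside days since transplant. If stable biopsies follow a schedule and rejection biopsies don't, the calendar could earn some of the credit. Timing would have to separate the groups very sharply to explain the whole result, which is unlikely with overlapping sampling periods. We can check by fitting the model with days alone and with markers alone.

Finally, the score becomes a count. We have 40 of 45, or 89% sensitivity, and 102 of 112, or 91% specificity. Choosing one cut-off in this cohort probably flatters those by roughly a few points, too little to change our decision. Scoring samples with trees trained on them would be much worse, because a forest can memorise noise. The bootstrap lets us avoid that by using out-of-bag scores, keeping each patient's samples together.

Scored that way, and beating days alone, this result would justify a larger prospective study. We'd present the figures as promising but optimistic development estimates, lock the model and cut-off, and test consecutive adults and children, including those with infection and other graft injury.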